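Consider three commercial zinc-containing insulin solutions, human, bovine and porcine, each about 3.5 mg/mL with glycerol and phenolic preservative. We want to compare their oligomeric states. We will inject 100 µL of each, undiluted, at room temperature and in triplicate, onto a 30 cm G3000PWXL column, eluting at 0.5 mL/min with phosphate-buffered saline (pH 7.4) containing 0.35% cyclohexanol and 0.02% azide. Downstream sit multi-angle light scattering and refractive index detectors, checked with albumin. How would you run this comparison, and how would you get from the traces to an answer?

I start in the vial, where roughly 0.6 mM insulin with zinc and preservative should be mostly hexamer. Each injection delivers 350 µg, diluted perhaps tenfold on the column, while glycerol, preservative and free zinc fall behind. Could the hexamer come apart? It would have to lose its coordinated zinc within a transit of roughly 15 to 20 minutes. These native insulins form fairly stable zinc hexamers, and cyclohexanol, at about 35 mM, can occupy the pockets that the preservative vacates. I expect some dissociation in the dilute tail, with most hexamer surviving.

Could the salts set the result instead? Phosphate can compete for zinc, but weakly compared with a chelator such as EDTA, while saline at pH 7.4 screens repulsion and favours association. Salt also suppresses ionic interactions with the packing, and cyclohexanol should reduce hydrophobic sticking. A large distortion seems unlikely, and recovery will show whether protein stays behind.

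At the detectors, glycerol and preservative give large refractive index signals, but they elute later than hexamer and can be excluded.

So I would run it as planned, equilibrating to flat baselines, interleaving the triplicates and using albumin for detector normalisation, alignment and band broadening. I would convert refractive index to concentration with a dn/dc of about 0.185 mL/g, then combine it with scattering to get molar mass slice by slice. For each insulin I would report recovery, peak mass fractions and weight-average mass, divided by the monomer mass (5.81 kDa human, 5.73 bovine, 5.78 porcine). I expect all three to be predominantly hexameric under these conditions, near or slightly below 35 kDa. I would read a falling mass across the tail as dissociation during the run, and attribute small differences to the products rather than the species, since their zinc contents may differ.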